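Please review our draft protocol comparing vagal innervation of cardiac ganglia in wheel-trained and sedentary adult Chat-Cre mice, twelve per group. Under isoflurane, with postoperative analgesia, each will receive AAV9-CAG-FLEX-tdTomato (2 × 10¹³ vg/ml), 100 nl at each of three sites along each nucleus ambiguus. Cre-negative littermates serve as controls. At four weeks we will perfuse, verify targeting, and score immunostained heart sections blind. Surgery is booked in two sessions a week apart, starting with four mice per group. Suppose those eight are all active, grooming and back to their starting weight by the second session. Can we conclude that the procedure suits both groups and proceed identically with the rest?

We can take normal activity, grooming and weight at one week as reasonable evidence that both groups tolerate the anaesthesia and six medullary injections. Serious acute damage to swallowing would probably have prevented weight recovery. To proceed identically, though, we must also assume that any harm from the vector would have appeared by then.

That is doubtful, because AAV expression keeps rising for several weeks. We are delivering 300 nl per side, or 6 × 10⁹ genomes, with a strong promoter to a slender nucleus. High vector loads and sustained fluorescent protein expression can injure neurons, and Chat-Cre will switch expression on in the laryngeal, pharyngeal and oesophageal motor neurons as well as the cardiac vagal neurons. A mouse could look normal on day seven and develop swallowing difficulty, aspiration or airway obstruction in week three, with neither side spared. We don't know that this dose is toxic, but it is high enough to make that credible, and by then we would have injected all 24 animals.

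Milder injury could spoil the experiment without making any mouse ill. Losing cardiac vagal neurons would remove the very terminals we plan to count, and we cannot assume that trained and sedentary mice would be equally susceptible. Our Cre-negative littermates cover leaky labelling and capsid exposure, but they make essentially no tdTomato, so they cannot test its toxicity. Blind scoring and correct targeting would not prevent this bias either.

One-week recovery therefore leaves a real risk of delayed toxicity, and we should postpone the second session until the first eight reach their four-week endpoint. Until then we should monitor weight, feeding and breathing against agreed humane endpoints, and at perfusion examine the targeting sections for ChAT neuron loss and gliosis relative to the Cre-negative controls. If both groups are clear, we can proceed identically; otherwise we should lower the dose before injecting the rest.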